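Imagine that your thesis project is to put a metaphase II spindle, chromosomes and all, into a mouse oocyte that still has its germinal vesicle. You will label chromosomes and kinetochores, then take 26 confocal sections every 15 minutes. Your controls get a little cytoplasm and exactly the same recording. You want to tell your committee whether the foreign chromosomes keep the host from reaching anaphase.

Here is what to expect. The chromosomes will gather on one spindle, and most of your cells will then just sit there. It looks like a wonderful result. But leave those same kinds of cells unfilmed, and the block is gone. The transfer alone isn't enough to produce it.

You'll object that you filmed the controls too. You did, and they often fail as well, which should worry you. Subtracting one group from the other removes the effect of imaging only when both suffer equally. Perhaps they do, or perhaps extra chromosomes make a cell more fragile. That question is still open, so you can't build your conclusion on either answer.

What you need is four groups. Inject everything with the reporters, make your transfers and your shams, and send only part of each to the microscope. The rest stay in the incubator. When the movie finishes, count polar bodies in all four, and make spreads to see that the chromosomes really separated. Then answer your committee from the two groups you never filmed.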